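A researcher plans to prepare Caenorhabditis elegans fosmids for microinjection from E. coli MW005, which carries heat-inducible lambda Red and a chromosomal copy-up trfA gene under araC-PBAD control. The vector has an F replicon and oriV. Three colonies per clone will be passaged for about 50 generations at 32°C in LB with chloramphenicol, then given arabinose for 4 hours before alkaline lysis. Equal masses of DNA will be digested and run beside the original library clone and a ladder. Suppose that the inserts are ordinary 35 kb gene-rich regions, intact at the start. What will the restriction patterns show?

If I imagine these preparations failing after a reassuring gel, I need a change that the digest cannot see, such as a small deletion or a rearrangement in a minority of molecules. So I ask where one could arise.

My first candidate is leaky lambda Red acting on repeats during the 50 generations. But at 32°C the temperature-sensitive repressor keeps Red off, and arabinose does not induce it. Ordinary gene-rich inserts also offer few long repeats to recombine. For a variant to become visible, at perhaps a tenth of the molecules, it would need to arise often or give a substantial growth advantage. Neither is likely while the F replicon holds the fosmid at one or two copies per cell.

My second candidate is the copy-up step, when a burdensome insert could favour deleted derivatives. However, TrfA drives oriV strongly only during the last four hours. That allows just a few doublings, too few for a rare variant to take over. Point mutations would escape the gel, but at normal bacterial rates they should affect only a tiny fraction of 35 kb inserts over this period.

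I therefore expect all three colonies of each clone to give the same restriction pattern as the original library clone, with the predicted fragment sizes and no extra or missing bands. Arabinose will increase the yield, but with equal masses loaded the bands should be similarly intense, perhaps with less chromosomal background in the induced preparations. The plan is sound for preparing injection DNA.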